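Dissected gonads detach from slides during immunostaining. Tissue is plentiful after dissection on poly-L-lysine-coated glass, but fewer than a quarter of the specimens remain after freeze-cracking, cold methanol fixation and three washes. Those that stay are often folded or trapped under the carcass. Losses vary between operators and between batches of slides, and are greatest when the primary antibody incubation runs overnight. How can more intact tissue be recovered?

Inconsistent slide coating is the likeliest cause, given the batch variation, followed by differences in freeze-cracking and rough washing. Coat your own slides by cleaning them with ethanol, covering them with 0.1% high molecular weight poly-L-lysine for 5 to 10 minutes, draining, and drying at 60°C for an hour. Use them within a few days. Keep bacteria and detergent out of the dissection drop where possible, because both weaken adhesion.

Next, standardize the crack. Dissect 10 to 15 worms in about 8 µl, cutting just behind the pharynx, and sweep each gonad clear of its carcass with an eyelash. Lower an 18 mm coverslip and wick away liquid until the tissue just flattens, since floating gonads won't stick. Freeze on a metal block in dry ice for at least 10 minutes, flick the coverslip off without sliding it, and plunge the slide into methanol at −20°C before it thaws.

Wash in Coplin jars without shaking, and never pipette directly onto the tissue. Try the primary for two hours at room temperature. If it needs overnight incubation, use about 50 µl inside a hydrophobic ring in a humid box at 4°C, with no coverslip. Drying and peeling off covers both strip tissue, so float off any cover you do use.

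To find the main culprit, have two operators each process old and freshly coated slides, counting gonads after the crack, the washes and the primary. Losses that follow the batch indicate coating, while those that follow the person indicate handling. Look at the cracked coverslip too, as the missing gonads may be on it.

If recovery stays poor, stain in suspension. Fix 50 or more dissected worms in 1 to 2% formaldehyde for 5 to 10 minutes, then cold methanol, and wash in low-binding tubes with PBS containing 0.1% Tween 20, letting them settle each time. Check that your antibody tolerates formaldehyde first.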